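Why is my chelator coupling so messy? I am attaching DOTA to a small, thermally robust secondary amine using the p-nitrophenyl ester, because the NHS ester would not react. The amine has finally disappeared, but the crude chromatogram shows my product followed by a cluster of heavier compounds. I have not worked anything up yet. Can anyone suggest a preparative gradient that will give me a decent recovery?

Best answer: Those heavier compounds may be recoverable product, which even a perfect gradient would send to waste. Check whether they exceed your conjugate's mass by 121.02, 242.04 or 363.06. That pattern indicates extra p-nitrophenyl groups on the chelator, and they come off with heat. If it fits, stir the reaction at 70 °C for about 3 hours while the base is still present, before any evaporation or acidification. Confirm by LC-MS that the cluster has disappeared and the product has grown, and then run your preparative HPLC.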